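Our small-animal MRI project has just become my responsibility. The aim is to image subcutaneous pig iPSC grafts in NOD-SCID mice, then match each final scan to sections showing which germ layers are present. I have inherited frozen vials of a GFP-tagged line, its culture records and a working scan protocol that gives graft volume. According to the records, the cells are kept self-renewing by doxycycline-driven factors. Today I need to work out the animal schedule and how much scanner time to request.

I should keep each graft on doxycycline until it is nearly 10 mm across, then do the final scan and harvest about a week after stopping. Having formed a tumor doesn't mean the cells can manage without their transgenes. If I induced for a fortnight and waited a month for maturation, I might have almost nothing to image or cut.

The scanner reports volume, so I need to convert. For a sphere, V = πd³/6, making 10 mm about 520 mm³ and 5 mm about 65 mm³. A drop that large can happen in one week off the drug, which is why starting size matters so much.

My working order will be as follows.

1. I'll expand the cells in 2 µg/mL doxycycline through collection day and inject 1.5 million per mouse subcutaneously, with no matrix.
2. I'll use at least six mice in each group, since half may grow nothing. An uninduced group will stay for the whole experiment.
3. Treated mice get 2 mg/mL doxycycline in their bottles from injection. Blank early scans won't worry me, as tumors can take two to four weeks to show.
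4. As each graft approaches 10 mm, always inside our humane limits, that mouse moves to plain water. I'll reserve flexible slots around weeks seven and eight.
5. Daily caliper readings will cover the gaps between scans. I'll harvest on day seven, or immediately if the diameter halves or comes down to 5 mm. I won't gamble on recovery.
6. Sections get histology plus βIII-tubulin, smooth muscle actin and SOX17 staining, since young tissue may lack recognizable structures. Only GFP-positive cells count.

I can't assume our line will follow timings drawn from one chromosomally abnormal line, or that it will form tumors at all. If MRI needs more mature tissue, I'll try longer withdrawal in extra mice and pick the endpoint from their shrinkage curves. Even with all three markers, I can claim only differentiation after transgene-supported growth, leaving complete reprogramming an open question.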